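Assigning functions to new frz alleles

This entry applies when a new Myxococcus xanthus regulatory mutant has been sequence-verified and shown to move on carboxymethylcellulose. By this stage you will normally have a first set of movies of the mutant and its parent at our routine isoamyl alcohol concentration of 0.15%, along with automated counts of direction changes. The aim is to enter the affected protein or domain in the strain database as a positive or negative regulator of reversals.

The routine concentration is about where wild type plateaus, and at that dose a mutant lacking an inhibitor can resemble a kinase null. FrzE receiver mutants reverse more often than wild type at low doses, yet nearly stop at high ones. Never assign a function from the first movies alone. Steps 1 and 2 matter most.

1. Run a full dose series for every genotype, including the parent and a kinase null. Cover zero through the plateau, with close spacing near half the plateau dose, roughly 0.075%. Allow the curve to decline, because a saturating fit would hide an inversion. Find the crossover yourself, as it can move with conditions, and compare strains below and above it.

2. Where reversals collapse, delete frzZ in the mutant and repeat alongside both single mutants. FrzZ is a nonessential amplifier, so its removal should relieve excess signaling but cannot make up a deficit. For a receiver-type defect, expect moderate high-dose reversals like those of the frzZ single mutant. At low doses, expect the double to resemble the receiver mutant, which suggests independent action.

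3. Combine the new allele with hyperactive FrzCD and omit the alcohol. The receptor alone causes frequent reversals. A sharp reduction in the combination shows that the collapse does not depend on alcohol toxicity.

4. Score all movies with fluorescent FrzS, imaging about every 15 seconds for at least 10 minutes per cell. Accept a direction change only when the marker switches poles, because stick-slip motion mimics reversals and obscures the difference between a low rate and the null. Frequency equals accepted reversals divided by tracked time.

Enter a negative regulator when elevated low-dose reversals and high-dose rescue agree. Record over-signaling as the probable explanation, since the evidence is genetic and the molecular cause is unresolved.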